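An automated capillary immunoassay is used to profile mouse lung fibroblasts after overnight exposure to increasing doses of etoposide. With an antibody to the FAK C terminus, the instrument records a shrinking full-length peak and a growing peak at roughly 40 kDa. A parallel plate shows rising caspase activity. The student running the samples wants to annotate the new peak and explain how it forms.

**1. Do the traces show that FAK is being cut?**

No. DNA damage can induce FAK-related non-kinase (FRNK) from an internal promoter while FAK is separately removed. FRNK is identical to FAK from methionine 693 onward, so neither sizing nor this antibody reliably separates it from a fragment. Caspases can be active under either explanation.

**2. Which experiment is most informative?**

After locating the internal promoter and the antibody's epitope, choose a harvest time from a time course. For fibroblasts, try 20 µM etoposide for 14 to 24 hours. Then treat cells that cannot make full-length FAK, checking that their mutation lies upstream and leaves FRNK's transcription unit whole. A peak that grows without the parent cannot be a piece of it. This comes before any cleavage-site mutants, since endogenous FRNK would appear regardless of the construct.

**3. How should the student complete the assignment?**

- Use QVD-OPh or Bax/Bak double-knockout cells, and confirm that caspases stay inactive. An FRNK peak remains.
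- Give actinomycin D (0.2 µg/mL) or cycloheximide (5 µg/mL) with etoposide. Either suppresses FRNK, but both can affect apoptosis, so this is only supporting evidence.
- Perform RT-PCR. FRNK's noncoding first exon should be induced, a FAK-only region should stay level, and a shared region should increase.
- Delete the FRNK-specific noncoding region. The small peak should disappear with FAK expression retained.
- Study the shrinking peak separately. Protection by E64d and colocalization with LAMP2 would suggest lysosomal disposal, although E64d inhibits calpains too.

These checks are needed in each new cell type, because many do not induce FRNK and some do cleave FAK. With traces alone, the annotation should read "40 kDa C-terminal immunoreactive peak, consistent with induced FRNK," with no causal link drawn to caspases.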